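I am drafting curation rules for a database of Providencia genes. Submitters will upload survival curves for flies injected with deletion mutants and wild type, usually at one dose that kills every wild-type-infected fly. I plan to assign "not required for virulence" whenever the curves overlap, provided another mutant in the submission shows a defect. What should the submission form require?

Require doses and plate counts, and change that rule. In injected Drosophila, a P. alcalifaciens mutant can match wild type at about 30 colony-forming units yet kill later and less often at about 10. Another mutant's visible defect cannot exclude this, and how many genes behave this way is unknown.

Ask for an additional comparison, with matched viable counts, at a dose where a few flies survive wild type. Annotate continued overlap as "no difference detected," giving the range. Enter submissions with overlap only at a fully lethal dose as "unresolved, lower dose needed."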